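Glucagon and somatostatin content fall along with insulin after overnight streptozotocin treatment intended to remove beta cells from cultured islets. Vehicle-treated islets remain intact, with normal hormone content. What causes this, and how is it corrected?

The likeliest cause is excessive streptozotocin exposure. Its selectivity depends on preferential uptake through GLUT2 and holds only within a narrow dose range in culture. Above that, non-beta cells die too, though whether from direct toxicity or the collapse of the surrounding islet is unclear.

1. Reduce the exposure. In intact mouse islets treated overnight, about 1 mM can be selective, while 1.5 mM can kill nearly all cells. The threshold may vary, so compare vehicle, 0.5, 1 and 1.5 mM for 16 hours and choose a dose that depletes beta cells while live non-beta counts stay near vehicle. Alternatively, compare 0.5, 1 and 2 mM for 30 to 60 minutes in low-glucose buffer. Wash thoroughly, and allow 24 to 48 hours of recovery in complete medium. Dissolve the drug in cold citrate at pH 4.5 immediately before use.
2. Recover the shed cells. Destroying the beta-cell core breaks islets apart, and hand-picking misses surviving non-beta cells. Pellet all medium and rinses at 300 g for 5 minutes, then reaggregate in low-attachment wells.
3. Allow for hormone depletion. Stressed survivors can release their stores, so measure content again after recovery, expressed per starting islet.

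To distinguish these, disperse the complete pellet, stain with a fixable viability dye, then fix and stain for all three hormones. Fewer live alpha and delta cells than in vehicle indicate toxicity, plentiful live ones indicate collection loss, and live but weakly stained ones suggest depletion.

If no dose removes insulin while sparing the other hormones, use cell sorting or diphtheria toxin ablation in islets expressing its receptor in beta cells. Sorting is also preferable for human islets, whose beta cells are relatively resistant to streptozotocin.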